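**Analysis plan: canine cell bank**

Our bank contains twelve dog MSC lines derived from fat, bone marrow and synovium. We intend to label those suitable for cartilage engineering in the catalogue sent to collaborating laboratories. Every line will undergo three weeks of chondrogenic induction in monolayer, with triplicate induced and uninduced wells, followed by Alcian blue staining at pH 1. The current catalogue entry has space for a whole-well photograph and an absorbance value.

Eligibility will depend on stain found outside cells. Whole-well colour and absorbance combine deposited matrix with intracellular dye, so either could award the label to a line that makes little cartilage.

Before dye is extracted, an assessor unaware of line identity will review paired brightfield and phase contrast images at 10× and 20×. Fields will be recorded as unstained, intracellular, extracellular or mixed. Only blue extending between and beyond cell outlines will count as matrix. Aggregates with no visible matrix at their margins will remain unresolved.

We will report, by tissue, the proportion of matrix-positive fields after induction minus the proportion without induction. Lines with a reproducible excess will qualify provisionally. Lines with colour confined to cell bodies will not, whatever their absorbance.

This criterion rests on limited, qualitative equine evidence, and the score is unvalidated. The final label will therefore require safranin O staining and type II collagen protein after 28 days in 3D, with checks for type I collagen and mineralisation. One excluded line will be cultured alongside to test the criterion in dogs.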